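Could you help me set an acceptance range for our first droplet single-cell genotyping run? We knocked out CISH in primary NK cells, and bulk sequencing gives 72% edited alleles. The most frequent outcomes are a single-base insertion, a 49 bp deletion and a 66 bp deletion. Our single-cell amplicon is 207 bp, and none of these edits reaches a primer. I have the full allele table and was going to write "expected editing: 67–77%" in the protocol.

Hold off on that range, because a properly edited sample could fail it. In a short amplicon, droplet sequencing can miss many deletions longer than about 40 bp even though the primers still match. Yours leave 158 and 141 bp, and I would distrust anything under roughly 170 bp.

1. In your allele table, add up the reads with deletions over 40 bp and divide by all edited reads. Call that share L.

2. Enter 0.72 × (1 − L) as the provisional reported rate. If L is 0.40, that is 43%. This assumes missed alleles are scored as unedited. If they are excluded instead, divide by (1 − 0.72 × L), giving 61%, but plan around the lower value.

3. Sequence one harvest both ways and overlay the indel-length histograms. A shortfall confined to long deletions points to the assay.

4. Set the acceptance range after that pilot.

The size thresholds come from very little evidence, so label the number a planning estimate of detection, and keep the bulk result beside it.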